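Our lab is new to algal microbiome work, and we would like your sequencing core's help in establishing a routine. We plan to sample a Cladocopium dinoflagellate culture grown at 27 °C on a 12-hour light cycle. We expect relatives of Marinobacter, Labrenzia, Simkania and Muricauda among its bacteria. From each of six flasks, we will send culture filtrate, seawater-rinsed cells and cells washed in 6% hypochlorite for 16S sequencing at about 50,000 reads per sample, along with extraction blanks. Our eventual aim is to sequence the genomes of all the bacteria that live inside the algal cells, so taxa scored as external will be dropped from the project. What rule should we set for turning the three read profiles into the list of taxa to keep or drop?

What rule would I reach for first? I would call taxa in the filtrate free-living, those on rinsed cells attached, and those remaining after hypochlorite internal. But dropping a taxon is permanent, so I need to know whether a true resident could fail that test.

Could sequencing depth hide one? A taxon at 0.1% should give 50,000 × 0.001 = 50 reads, so depth is adequate unless plastid or contaminant reads dominate, which the profiles and blanks will reveal.

Does presence in the filtrate prove that a taxon is external? No, because algae can lyse, and one bacterium can occupy both places.

Can I trust hypochlorite to act only on the surface? At 6%, it is roughly undiluted household bleach, which damages membranes and destroys DNA. The algal wall may offer protection, but nothing stated shows that the interior is spared. Internal bacteria could therefore vanish, perhaps unevenly, and all six flasks would repeat the error. Conversely, external cells sheltered in clumps could persist, and their share of reads would rise as other DNA disappeared.

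Would the expected taxa expose the problem? Simkania relatives are obligately intracellular, so losing them would be a strong warning. Keeping them would reassure me less, since an abundant resident could remain detectable while rarer ones disappeared. Marinobacter, Labrenzia and Muricauda can grow independently, but that does not exclude life inside the alga.

What rule would I set, then? Keep every taxon clearly above the blanks in either rinsed or bleached cells from any flask, giving priority to those that repeatedly persist after bleaching. Drop only blank-level contaminants and taxa confined to the filtrate. Treat those present after rinsing but lost after bleaching as unresolved, and drop them only if specific fluorescent in situ hybridization with confocal imaging of unbleached cells places them solely outside.

I am fairly confident that the Simkania relative will prove internal, and I expect the other three to stay on the list until imaging locates them.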